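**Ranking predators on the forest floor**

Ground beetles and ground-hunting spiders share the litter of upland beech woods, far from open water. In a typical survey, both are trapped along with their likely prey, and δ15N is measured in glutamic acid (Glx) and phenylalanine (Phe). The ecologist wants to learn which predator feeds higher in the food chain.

A quick calculation with one equation for both groups would put spiders about 0.75 of a level below beetles that feed at the same height. Most consumers widen the Glx−Phe gap by about 7.6‰, but spiders apparently contribute only about 1.9‰. Their step needs its own term, while the steps beneath keep the normal divisor:

Spider position = 2 + (δ15N_Glx − δ15N_Phe − β − 1.89) / 7.64

Beetle or prey position = 1 + (δ15N_Glx − δ15N_Phe − β) / 7.64

With only C3 plants at the base, β is −8.4‰. Do not reset it to force detritivores to level 2, since microbial steps can raise them to about 3.

Support for the spider term is limited, so include its standard deviation of 1.39‰ with the other uncertainties before declaring a ranking. To check it locally, subtract the lowest litter prey's gap from the spiders' gap. The result is a noisy upper limit, and anything well under 7.6‰ speaks against the usual enrichment. Spiders that eat other spiders will still score too low.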